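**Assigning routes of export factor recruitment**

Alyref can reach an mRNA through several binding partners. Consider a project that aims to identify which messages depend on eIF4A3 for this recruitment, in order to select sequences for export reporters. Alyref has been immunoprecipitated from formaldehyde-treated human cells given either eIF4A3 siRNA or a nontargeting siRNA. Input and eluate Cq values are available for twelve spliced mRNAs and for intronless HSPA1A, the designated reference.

Dependence cannot be judged against a reference that may share it. Single-exon RNAs can bind eIF4A3, and its depletion can reduce their association with Alyref. If HSPA1A and a target lose the same proportion of signal, the target is wrongly classed as independent, and the reporters are built on that error.

Repeat the experiment with an equal-amount, matched IgG precipitation from every lysate, and confirm the knockdown. For each amplicon, percent input equals 100 × f × 2^(Cq_input − Cq_IP), where f is the ratio of input volume to IP lysate volume. Each condition needs its own input, because depletion can alter RNA abundance and localization.

Divide Alyref recovery by that amplicon's IgG recovery, and compare log enrichments between conditions across biological replicates. Choose dependent messages only where Alyref recovery itself also falls. Analyze HSPA1A and another intronless RNA as targets, with no-RT controls.

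Evidence differs among laboratories, and some intronless transcripts may be effectively unbound. Accept one as a negative only after finding its recovery close to IgG and unchanged by depletion.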